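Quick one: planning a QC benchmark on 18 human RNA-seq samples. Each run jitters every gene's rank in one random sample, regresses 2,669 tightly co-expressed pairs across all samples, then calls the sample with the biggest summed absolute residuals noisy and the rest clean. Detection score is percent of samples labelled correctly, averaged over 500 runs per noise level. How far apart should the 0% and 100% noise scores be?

I'll start with what a single run can score. There is one perturbed sample and 17 clean ones, and the rule always calls exactly one noisy. If it picks correctly, all 18 labels are right. If it picks wrongly, it makes one false positive and one false negative, leaving 16 of 18 right. So even a complete miss scores 88.9%.

That makes me worry about the class imbalance, and I can size it exactly. At 0% noise, the chosen sample is unchanged, so it has a 1 in 18 chance of being the one with the largest residuals. The expected accuracy is 88.9% plus one eighteenth of the remaining 11.1 points, or 89.5%. Nearly all of that is credit for calling clean samples clean. Calling everything clean would score higher still, at 94.4%.

I also wonder whether the perturbed sample could hide at full noise by pulling the regressions toward itself, since it is one of only 18 points. But ranks limit its leverage, and the other 17 samples still define each tight relationship. If 100% noise effectively randomizes each gene's rank independently, its residuals summed over 2,669 pairs should be the largest almost every time, unless another sample is already close to scrambled.

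So I expect about 89.5% at zero noise and about 100% at full noise, a gap of only about 10.5 percentage points, which is also the largest expected gap this score allows. I would report the fraction of runs in which the perturbed sample is correctly picked, which goes from 5.6% to about 100%, or use AUROC on the residual scores, which goes from 0.5 to about 1.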